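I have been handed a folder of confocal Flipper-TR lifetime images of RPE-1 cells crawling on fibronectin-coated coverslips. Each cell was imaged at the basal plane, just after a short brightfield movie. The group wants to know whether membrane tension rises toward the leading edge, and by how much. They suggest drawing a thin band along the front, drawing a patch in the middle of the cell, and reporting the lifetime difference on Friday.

I should fit the slope of lifetime against distance from the edge, leaving out the outer 2–3 µm.

The suggested band would sit in a high-lifetime rim, 1–2 µm wide, that appears even at retracting edges and in cells with arrested actin. The likely cause is that the optical section at the outline includes free upper membrane, which reads about 0.25 ns above membrane stuck to glass. The gradient I want totals only about 0.2 ns, spread over 10 µm or more. The band could double my answer, or give me one when there is no gradient.

Here is my order of work.

1. I will mark front and rear sectors from the movies, since the gradient follows motion rather than the long axis.
2. Within each sector, I will average lifetime in 0.5 µm bins of distance d from the nearest edge.
3. I will find where the pooled rear profile flattens and use that as my final cutoff at both ends.
4. For each front, I will fit τ(d) = a − G·d from the cutoff to 10–12 µm, stopping sooner if the pooled profile levels off. Every cell gets the same window.
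5. I will report G in ns/µm. Persistent movers should give roughly 0.01–0.02.

These windows have not been benchmarked, so I need checks. The rear slope over the same window should be near zero, and moving the cutoff 1 µm inward should barely alter G. I will also request a dish treated with 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide, which should lose the long decline and keep the rim.

On Friday I should call the correction approximate, because a thin lamellipodium may mix both membranes farther in than my cutoff.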